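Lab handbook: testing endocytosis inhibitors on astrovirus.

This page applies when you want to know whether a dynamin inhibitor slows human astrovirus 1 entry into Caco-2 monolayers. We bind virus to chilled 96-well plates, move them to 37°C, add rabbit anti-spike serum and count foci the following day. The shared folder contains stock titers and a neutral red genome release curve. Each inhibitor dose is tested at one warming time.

1. Fix the serum's dilution, exposure time and temperature, and recalibrate after any change, because these help determine the timing.
2. Add serum before warming and expect almost no foci. Survivors suggest weak neutralization or premature warming.
3. Warm vehicle wells for 0, 30, 60, 120, 180 and 240 minutes before adding serum. This step matters most. Although uptake precedes uncoating, half-escape from serum can take about two hours, against under one for genome release. Using the folder's curve could leave controls too sparse to show inhibition.
4. Divide foci with serum by foci without, and interpolate the time giving 0.5. Extend the series if counts are still rising, and sample earlier if the first warmed point exceeds 0.5, so that the crossing is well bracketed.
5. Test inhibitors at that time, dividing each by its own serum-free wells to account for effects on later replication. A lower fraction indicates slower entry.
6. If calibration is impossible, start with two hours. That estimate rests on limited evidence, so check that vehicle wells give about 0.5.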